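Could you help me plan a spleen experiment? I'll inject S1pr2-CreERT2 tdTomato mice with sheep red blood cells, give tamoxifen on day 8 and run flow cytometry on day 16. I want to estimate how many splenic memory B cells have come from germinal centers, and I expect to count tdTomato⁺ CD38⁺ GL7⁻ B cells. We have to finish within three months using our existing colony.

S1pr2-CreERT2 labels activated B cells in addition to germinal center cells. In lymph nodes responding to protein in alum, up to half or so of labeled memory shows little recent division and may have a different origin, even with delayed tamoxifen. That pattern isn't established for spleen, and labs' results conflict, so test your own cells.

1. Include mice without tamoxifen and mice given vehicle instead of red cells, and add IgM, IgD, CD80 and PD-L2 to the panel.

2. If most labeled memory is switched or CD80⁺ PD-L2⁺, and few labeled cells are CD38⁺ GL7⁺ IgD⁺, your intended count is probably sound.

3. Otherwise, sequence antibodies from labeled IgD⁺ memory. Keep your count if substantial mutation is the rule. Assume a mixture if many are near germline or you cannot check.

For a mixture, avoid antigen bait, which can concentrate little-divided cells. Breeding in a division reporter would overrun your deadline, so first try counting labeled IgM⁻ IgD⁻ memory. That gate omits unswitched germinal center progeny, so present the number as switched memory output.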